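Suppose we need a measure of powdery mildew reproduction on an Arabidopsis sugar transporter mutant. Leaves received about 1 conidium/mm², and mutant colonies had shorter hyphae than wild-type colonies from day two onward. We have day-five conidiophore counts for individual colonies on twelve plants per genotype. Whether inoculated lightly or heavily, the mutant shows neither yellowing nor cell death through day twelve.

Each isolated colony grows from one spore. If N colonies average r conidiophores, the total is C = N × r, so r = C/N measures reproduction per established infection.

Day-five r can miss resistance when dose-dependent necrosis later removes the fungus's living food supply. That circumstance calls for heavy inoculation and day-seven counts per area. Here, tissue survives at either dose and growth slows early, so the existing counts cover the relevant period.

Calculate C/N for each plant, compare genotypes using those twelve values apiece, and confirm with an independent inoculation.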